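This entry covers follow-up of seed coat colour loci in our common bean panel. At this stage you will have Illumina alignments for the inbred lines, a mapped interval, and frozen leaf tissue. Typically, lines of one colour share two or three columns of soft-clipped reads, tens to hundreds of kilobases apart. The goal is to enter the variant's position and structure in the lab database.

1. Log each column as a candidate only. Sequence absent from the reference can send reads to a short repeat at an unchanged site, mimicking a breakpoint.
2. Amplify across every candidate in both colour classes by long-range PCR, and obtain long reads. This shows which sites actually differ. Leave time for unexpectedly long products.
3. Add the recovered allele to the reference between its flanks, so misplaced reads have their proper target.
4. Remap the panel and confirm that all columns disappear before filing the entry, because leftovers suggest faulty assembly or another variant.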